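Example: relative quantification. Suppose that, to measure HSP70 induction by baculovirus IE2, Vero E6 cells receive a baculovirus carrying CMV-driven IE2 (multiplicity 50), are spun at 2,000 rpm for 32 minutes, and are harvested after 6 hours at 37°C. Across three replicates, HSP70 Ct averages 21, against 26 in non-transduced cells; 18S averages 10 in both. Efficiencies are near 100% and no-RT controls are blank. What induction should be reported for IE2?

Normalizing to 18S gives a ΔCt of 11 in transduced cells and 16 in non-transduced cells. The ΔΔCt is therefore −5, which at near-perfect efficiency corresponds to a 32-fold increase. The blank no-RT controls exclude meaningful DNA contamination, and the abundant, stable 18S pool is unlikely to shift much in six hours.

The calibrator, however, lacks more than IE2. It has not encountered virus particles, expressed a foreign protein or, apparently, been spun. Any HSP70 response to these would not cancel, because 18S corrects only for RNA input. To explain the result, they would have to lower the HSP70 Ct by most of five cycles.

That is unlikely under these conditions. Baculovirus does not replicate in mammalian cells and is generally well tolerated at this multiplicity, while Vero cells cannot produce type I interferon. A spin of roughly several hundred g is mild handling. Six hours also allows little time for an ordinary foreign protein to accumulate enough to overwhelm folding capacity, whereas a potent transcriptional activator such as IE2 can act at low abundance. A small background response remains possible, and a twofold one would reduce the IE2-specific figure to 16-fold, but induction would still be strong. An identically spun reporter virus would refine that figure.

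The result should be reported as approximately 32-fold induction of HSP70 mRNA in IE2-transduced cells relative to non-transduced cells, normalized to 18S, with IE2 the likely cause of most of the increase.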